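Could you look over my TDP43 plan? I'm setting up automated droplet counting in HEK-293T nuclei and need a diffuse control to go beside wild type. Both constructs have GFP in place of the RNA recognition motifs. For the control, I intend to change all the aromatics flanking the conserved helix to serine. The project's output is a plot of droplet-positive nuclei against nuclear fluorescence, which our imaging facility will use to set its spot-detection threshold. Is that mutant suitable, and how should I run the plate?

The aromatic residues in TDP43's disordered region support droplet formation, and the two flanking tryptophans also contribute separately to reporter splicing in cultured human cells. That matters when someone replaces all the flanking aromatics, sees splicing fall and blames the missing droplets. Such an experiment calls for replacing only the phenylalanines.

Your constructs have no RNA recognition motifs, and the only thing you measure is whether their fluorescence is punctate or diffuse. However the tryptophans contribute to splicing, that contribution has no bearing on a spot-detection threshold. The all-aromatic mutant suits your purpose.

1. Build the control as you describe, keeping the helix, and put it in the same vector as wild type so that the promoter and GFP are identical.

2. Seed the cells in an imaging plate and transfect the two constructs into parallel wells. The natural spread of expression after transient transfection will give you the range of fluorescence for your plot.

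3. Image 24 hours after transfection with a nuclear stain. Use the same objective, illumination and exposure for both constructs, with the brightest nuclei below detector saturation.

4. Outline nuclei using the stain, subtract background and record the mean GFP intensity of each nucleus.

5. Run the spot detector over a range of thresholds. For each threshold, group nuclei by intensity and calculate the number containing droplets divided by the total in that group.

6. Plot that fraction against nuclear fluorescence for both constructs. Expect the wild-type curve to rise with expression while the mutant stays near the baseline.

Order the all-aromatic control as planned, and give the facility the threshold that best separates it from wild type at equal nuclear fluorescence.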